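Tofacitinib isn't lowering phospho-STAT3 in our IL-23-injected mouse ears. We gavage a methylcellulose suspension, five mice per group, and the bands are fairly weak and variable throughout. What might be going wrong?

My first suspect is timing, since tofacitinib clears within hours in mice, but your weak bands may also be hiding any inhibition.

- Try 30 mg/kg an hour before the last IL-23 injection, and harvest 30 to 60 minutes after injecting.
- Phosphate is easily lost during extraction, so snap freeze ears, pulverize them frozen, and lyse with SDS and fresh phosphatase inhibitors. Normalize to total STAT3.
- Suspensions settle, so stir between mice, and allow for the citrate salt being only 62% drug.

First compare PBS and IL-23 ears beside a lysate of IL-6-stimulated cells. A weak lysate band implicates the blot, while a strong one with no induction in the ears implicates extraction or the IL-23. If induction stays marginal, use phospho-STAT3 staining or Il17a and Il22 qPCR.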